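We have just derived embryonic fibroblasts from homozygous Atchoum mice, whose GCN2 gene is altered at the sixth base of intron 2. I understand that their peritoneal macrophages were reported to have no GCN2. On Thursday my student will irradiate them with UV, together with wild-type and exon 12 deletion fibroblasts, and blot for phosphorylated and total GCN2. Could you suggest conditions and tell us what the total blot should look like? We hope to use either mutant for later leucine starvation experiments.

Expect GCN2 near 190 kDa in wild-type and Atchoum fibroblasts, both with and without UV. The Atchoum band may be fainter. Only the exon 12 deletion should be blank.

The macrophage report is a poor guide here. Atchoum leaves the coding exons and the first two donor bases intact, so correct splicing or in-frame skipping can still produce protein.

Give one dish of each genotype 50 mJ/cm² of UV, leave another untreated, and lyse directly in denaturing buffer after 30 minutes of recovery. Run all six lysates on each of two membranes, one per antibody. Avoid quenching with peroxide and reprobing, because the bound phosphospecific antibody can weaken the total signal.

Confirm that the band is missing from the deletion, then divide the loading-corrected Atchoum signal by the wild-type value. You need your own estimate, as the existing evidence is unquantified and does not establish that the protein is full-length or functional.

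Use the deletion for starvation experiments requiring no GCN2. Treat Atchoum as potentially leaky, though not equivalent to wild type.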